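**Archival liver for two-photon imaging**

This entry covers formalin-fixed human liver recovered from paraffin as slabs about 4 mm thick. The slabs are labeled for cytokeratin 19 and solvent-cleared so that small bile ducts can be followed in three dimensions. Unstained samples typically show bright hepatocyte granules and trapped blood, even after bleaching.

Always give the copper treatment before immunolabeling. Applied afterward, as on slides, it suppresses duct staining together with the background.

1. Dewax, delipidate, and rehydrate using tetrahydrofuran (THF) processing, because alcohols can leave slabs opaque.
2. Bleach for 20 hours in 28% hydrogen peroxide with 4% THF, dark at 4°C, to reduce pigment. Wash twice in PBS, an hour each.
3. Quench the remaining glow with 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, rocking for three hours in darkness at room temperature. No label is present yet to be harmed.
4. Remove free copper with two hour-long PBS washes and one overnight.
5. Permeabilize, block, and stain at 37°C, allowing up to four weeks for penetration.
6. Wash and clear through THF, dichloromethane, and dibenzyl ether. Do not repeat the quench, since it lasts.

Support for this order is qualitative and varies between laboratories. Image matched treated and untreated pieces, with no-primary controls, at fixed settings. Confirm that background falls and background-subtracted signal holds at both surface and center.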